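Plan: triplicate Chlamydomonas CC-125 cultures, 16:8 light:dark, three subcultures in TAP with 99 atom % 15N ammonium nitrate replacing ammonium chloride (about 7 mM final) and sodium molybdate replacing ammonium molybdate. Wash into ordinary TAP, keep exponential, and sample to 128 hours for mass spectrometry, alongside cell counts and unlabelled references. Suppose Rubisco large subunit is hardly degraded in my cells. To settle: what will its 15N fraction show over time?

Could the labelling medium stress the cells enough to distort the chase? Ammonium stays at about the usual 7 mM, molybdate is still supplied, and a few millimolar nitrate is harmless. CC-125 cannot assimilate nitrate, so it grows on the ammonium as usual. The isotope effect of 15N on growth is very small, and the chase takes place in ordinary TAP with growth measured directly. There is no reason to expect altered turnover.

Three subcultures should bring the protein close to 99% 15N. After the wash, old Rubisco persists while new subunits are made almost entirely from 14N. The heavy amount per original culture, corrected for dilutions, stays nearly constant, but its share shrinks as the cells grow. Division clusters in the dark, so compare counts at matching times of day.

The 15N fraction will fall by growth dilution, halving with each doubling: about 50%, 25% and 12.5% after one, two and three. At an illustrative 12-hour doubling time, it will be close to natural abundance (0.37%) by 128 hours.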